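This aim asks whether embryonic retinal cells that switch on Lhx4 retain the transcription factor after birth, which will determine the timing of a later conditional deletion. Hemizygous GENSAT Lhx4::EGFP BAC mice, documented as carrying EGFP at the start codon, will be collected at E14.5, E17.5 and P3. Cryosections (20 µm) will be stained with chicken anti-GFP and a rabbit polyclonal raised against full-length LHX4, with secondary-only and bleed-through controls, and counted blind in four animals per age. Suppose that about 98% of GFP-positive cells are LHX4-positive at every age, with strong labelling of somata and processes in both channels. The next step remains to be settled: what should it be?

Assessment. An overlap of 98% would support retention only if the two channels report different molecules. Free EGFP diffuses throughout a cell, so labelled somata and processes are expected in that channel. LHX4 is a homeodomain transcription factor and should be concentrated in nuclei. Its apparent presence wherever GFP goes, at every age, needs explaining before the counts are interpreted.

Optical leakage is covered by the bleed-through controls, and overlapping cells in a 20 µm section would hardly reproduce individual processes. Recognition of the related LHX3 is plausible for a polyclonal against the full-length protein, but that too should give nuclear staining. Neither explanation accounts for the pattern.

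The transgene could instead be producing a joined protein. EGFP inserted at the start codon with its own stop and polyadenylation signal should yield no LHX4, so a fusion would require the line to differ from its documentation. It would probably also retain nuclear targeting. This is unlikely, although it would make colocalisation automatic.

The stronger possibility is that the LHX4 channel is detecting the reporter or the antibodies attached to it. The anti-rabbit secondary might bind chicken IgY, which a secondary-only section cannot reveal because the chicken primary is absent. Alternatively, the rabbit serum might recognise GFP, for instance if its immunogen was tagged. Either would give filled processes and near-perfect agreement regardless of age. Because EGFP is stable, it could linger after LHX4 has disappeared, falsely suggesting retention and misdirecting the deletion.

The next step is therefore one staining run at P3, comparing transgene-negative littermates with transgenic sections, each given anti-LHX4 with and without the chicken primary. Process labelling that requires the chicken antibody implicates the detection reagents, while labelling that requires only the transgene implicates GFP recognition or a fusion. Nuclear staining in negative littermates would support endogenous postnatal protein. An artefact is likely, although its source is uncertain, and deletion timing should remain open until this comparison is read.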